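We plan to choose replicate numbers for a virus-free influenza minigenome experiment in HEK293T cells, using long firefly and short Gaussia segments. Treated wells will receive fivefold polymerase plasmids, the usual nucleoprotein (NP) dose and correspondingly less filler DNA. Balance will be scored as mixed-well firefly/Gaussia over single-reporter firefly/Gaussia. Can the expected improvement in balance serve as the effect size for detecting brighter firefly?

This calculation converts a change in a ratio into a change in one of its parts. That fails whenever the treatment also moves the reference. When one face of a mouse ear receives repeated ultraviolet light, the shaded face loses deep pigment for unknown reasons, so comparing faces overstates the exposed side's gain.

Here the shaded face is firefly transfected alone. Its decline can lift the balance score, and the experiment would be sized to detect a brightening that never comes. Raising polymerase without NP lowers raw expression, especially of the long reporter, probably because NP becomes insufficient. Firefly is rescued when both increase.

Run a replicated pilot of baseline, extra NP, extra polymerase and all four plasmids scaled together, keeping total DNA constant. Include each reporter alone and both together. Check whether firefly nears background with polymerase alone, which would make the score unreliable. Then calculate replicate numbers from the change and scatter in raw mixed-well firefly, using the proportionally scaled condition as the candidate rescue.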